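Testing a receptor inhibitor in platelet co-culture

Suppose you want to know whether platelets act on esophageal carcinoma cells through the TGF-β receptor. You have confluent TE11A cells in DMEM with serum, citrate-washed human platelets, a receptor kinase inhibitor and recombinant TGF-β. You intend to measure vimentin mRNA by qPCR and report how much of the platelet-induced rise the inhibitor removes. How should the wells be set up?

Add EGTA to 2 mM just before the platelets go in. In confluent TE11A cells in serum-containing DMEM, this calcium chelator strengthens the induction of vimentin mRNA by platelets without changing baseline EMT gene expression. Platelets induce the gene in ordinary medium too, but that setup understates the response. An inhibitor is judged by how much of a rise it removes, and a smaller rise makes partial inhibition harder to tell from replicate scatter.

Measure the dose carefully. DMEM contains about 1.8 mM calcium, which EGTA binds about one to one, so 2 mM is roughly equimolar. More than 3 mM almost abolishes the induction and would leave the inhibitor next to nothing to block.

1. Assign replicate wells on one plate to vehicle alone, inhibitor alone, platelets with vehicle, and platelets with inhibitor.
2. Give the confluent cells fresh serum-containing DMEM with inhibitor or vehicle, and complete any pretreatment the drug requires.
3. Add EGTA to 2 mM in all four groups. The tetrasodium salt works.
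4. Straight away, add platelets to the appropriate wells at a final density of about 2 × 10⁷/mL. Leave the EGTA in throughout the incubation.
5. At 18–20 hours, rinse off the platelets and harvest RNA. Five hours is too early for vimentin.
6. Normalize vimentin to a reference gene, and express each platelet group relative to its own no-platelet control. Compare the induction with inhibitor against the induction with vehicle.

To confirm that the drug is active, include wells given soluble TGF-β at 20 ng/mL, with and without inhibitor. Ordinary medium is fine for these, because EGTA does not change that vimentin response.

The benefit of EGTA applies to mRNA and is not established for protein or invasion. Build the inhibitor test around vimentin qPCR, with the same 2 mM EGTA in every platelet well and its control.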